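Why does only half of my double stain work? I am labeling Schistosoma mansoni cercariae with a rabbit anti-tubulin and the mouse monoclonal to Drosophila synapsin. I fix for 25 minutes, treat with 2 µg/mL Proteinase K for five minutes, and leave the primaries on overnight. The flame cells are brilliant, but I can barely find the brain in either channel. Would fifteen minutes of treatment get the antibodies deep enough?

Fifteen minutes will probably make it worse. Your flame cells show that antibody is already getting inside, and the likely trouble is that the enzyme has damaged the neural epitopes. Your present dose often wipes out tubulin labeling of nerves while leaving excretory cilia intact, and synapsin staining suffers from digestion too.

In a double stain, the more sensitive target sets the conditions, so start a fresh batch and **drop Proteinase K entirely**. Add an equal volume of 8% formaldehyde in artificial pond water, mix hard, and leave for 2 hours. Rinse in PBS with 0.3% Triton X-100, then use 1% SDS in PBS for 20 minutes. Keep that tube off ice, or the SDS will precipitate. Rinse, block and stain as before.

Judge the synapsin channel by whether you see the neuropil, the head's cords and commissures, and paired tail cords. The size of the protease effect is unmeasured, and your rabbit antibody may behave differently, so digest one spare aliquot and inspect nerves and cilia separately against the undigested batch.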